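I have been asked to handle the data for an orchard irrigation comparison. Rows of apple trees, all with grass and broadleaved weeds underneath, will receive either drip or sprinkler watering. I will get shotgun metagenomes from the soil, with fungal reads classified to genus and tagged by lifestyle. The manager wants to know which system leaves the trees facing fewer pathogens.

The usual approach compares summed pathogen reads, but one fungus living on the weeds could drive that sum. Dependence on one taxon is known from amplicon data in grass pots, so I must check whether it applies here.

I will find the dominant responder, refit without it and compare effect sizes, then verify the leading names and look up their hosts. A difference persisting among plausible apple pathogens deserves follow-up. If it fades, I will attribute it mostly to that fungus. Should its host be uncertain, I will try examining apple and weed tissues separately for infection before favouring either system.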